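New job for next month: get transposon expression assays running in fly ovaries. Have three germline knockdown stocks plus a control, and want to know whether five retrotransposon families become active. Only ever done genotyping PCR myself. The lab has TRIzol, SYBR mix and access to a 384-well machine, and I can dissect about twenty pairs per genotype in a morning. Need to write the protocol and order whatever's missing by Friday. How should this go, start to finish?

Use RT-qPCR on DNase-treated ovary RNA, comparing each knockdown with the control. DNA removal matters most, because transposons have many genomic copies and primers generally can't distinguish those from cDNA. By Friday, order a rigorous DNase such as TURBO DNA-free, a reverse transcription kit with random hexamers in a separate tube, chloroform, isopropanol, ethanol, pestles, RNase-free water and plastics, and optical plates and seals. Order published primers for your five families, the three knockdown targets and two references, such as RpL32 and Act5C.

Set up any crosses now at 25 °C, using the same driver for the control, since transposon content varies between backgrounds. An aub or piwi knockdown makes a useful positive control. Give females yeast paste for two days and dissect at three to five days old in cold PBS. Collect at least three independent replicates of ten pairs per genotype, with every genotype represented each morning. Photograph the ovaries, because shrunken ones have a different cell composition that can distort comparisons.

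Homogenize each pool in 500 µl TRIzol, then freeze at −80 °C or extract following the manufacturer's protocol in a fume hood. Treat with DNase, save some RNA and reverse transcribe 500 ng to 1 µg, making a no-RT control for every sample. Dilute both reactions tenfold.

Run triplicate 10 µl reactions containing 2 µl cDNA and 300 nM of each primer. After your mix's activation step, use 40 cycles of 95 °C for 15 seconds and 60 °C for a minute, then a melt curve. First test each pair on a dilution series, looking for one peak and 90 to 110% efficiency. No-RT wells should trail by at least five cycles, or the DNase needs repeating.

Subtract the mean reference Cq from each target Cq, do statistics on those values across biological replicates, and report fold change over control. Strong derepression is often tenfold or more. Hexamers copy both strands, so antisense transposon RNA from piRNA clusters may add to the signal even with clean no-RT wells. If a change is small or unexpectedly absent, reverse transcribe the saved RNA separately with the reverse primer for sense RNA and the forward primer for antisense, including a reaction with enzyme but no primer to measure self-priming. Confirm small changes with a second hairpin, and consider stranded RNA sequencing if you later want every family.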